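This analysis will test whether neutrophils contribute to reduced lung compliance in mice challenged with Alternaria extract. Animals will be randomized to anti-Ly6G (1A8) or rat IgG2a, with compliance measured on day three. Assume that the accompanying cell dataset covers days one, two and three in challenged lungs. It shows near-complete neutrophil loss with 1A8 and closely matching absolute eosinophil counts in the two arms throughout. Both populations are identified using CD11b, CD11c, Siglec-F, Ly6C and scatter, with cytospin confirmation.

We will analyze this as a standard neutrophil depletion. Attribution becomes difficult when 1A8 lowers eosinophils as well, as it does in some eosinophil-rich lungs. Here their absolute numbers match throughout the period of interest, and the gates do not depend on Ly6G, so they would include any eosinophils that carry it. The two existing arms are therefore sufficient.

The primary outcome will be day-three compliance, with each mouse contributing one value. An analyst blinded to treatment will exclude recordings only for predefined technical faults, such as a cannula leak. We will compare the arms using Welch's t-test and report the mean difference with its 95% confidence interval.

We will present the cell counts beside that result, expressing percent neutrophil loss as 100 × (1 − treated count / isotype count).

If the arms do not clearly differ, we will report the range of effects compatible with the data. If compliance is higher after 1A8, we will conclude that neutrophils contribute to its reduction in this model.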